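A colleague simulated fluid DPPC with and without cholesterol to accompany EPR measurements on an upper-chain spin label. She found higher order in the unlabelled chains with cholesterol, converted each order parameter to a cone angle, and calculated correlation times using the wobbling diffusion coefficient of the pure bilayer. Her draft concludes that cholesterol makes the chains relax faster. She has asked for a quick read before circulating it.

Orientational correlation curves arise as segments explore a restricted range of directions. The range sets the plateau, while both range and diffusion rate set the decay time. By reusing one diffusion coefficient, the draft guarantees its speed-up. Cholesterol can also slow diffusion enough to leave the upper-chain time about where it was.

The times should be recalculated from the trajectories:

1. Take u as the normalized cross product of the two C–H bonds in unlabelled lipids, at the sn-2 position matching the label.
2. Average P2(u(0)·u(t)) over lipids and starting times, and confirm that it levels off.
3. Fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² independently for each bilayer.
4. Report order S alongside effective time wτ1 + (1 − w)τ2.

She should repeat this for the nitroxide using its N–C bonds. Its time may roughly double, so it cannot substitute for the host's either. Not every laboratory finds this pattern, and she should test her host times against NMR relaxation before rewriting the conclusion.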